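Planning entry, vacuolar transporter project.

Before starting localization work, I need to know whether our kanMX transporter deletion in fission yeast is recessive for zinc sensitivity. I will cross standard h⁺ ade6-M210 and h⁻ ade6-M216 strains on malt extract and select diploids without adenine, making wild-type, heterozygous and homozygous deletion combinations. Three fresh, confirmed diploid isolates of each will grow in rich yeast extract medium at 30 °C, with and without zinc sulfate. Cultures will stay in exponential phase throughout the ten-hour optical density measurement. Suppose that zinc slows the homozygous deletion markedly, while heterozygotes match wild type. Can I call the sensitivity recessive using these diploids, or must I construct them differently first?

Calling a mutation recessive means that a cell with one working copy behaves like a cell with two. Your three genotypes make exactly that comparison, so what needs thought is whether the cells will still be the intended diploids while you measure them.

Fission yeast diploids carrying both h⁺ and h⁻ can enter meiosis and form spores, which would turn a heterozygous culture into a mixture of haploids. The trigger, however, is starvation, particularly for nitrogen. Your isolates are fresh and confirmed, and they stay in exponential growth in rich medium, which represses meiosis. Slower growth in zinc is not the same as running out of nitrogen. Ten hours also allows only about four doublings, too few for a rare haploid or a cell that has lost the deletion to take over. Diploids engineered not to sporulate would therefore add nothing here.

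Next, consider the selection. The two ade6 alleles complement each other when they share a cell, so the diploids grow without adenine. Recombination can occasionally produce a haploid that also does so, but confirming the isolates deals with that. All three genotypes carry the same ade6 pair and are compared at the same ploidy, so neither feature explains a difference between them.

Finally, ask whether the measurement could mislead you. Optical density responds to cell size as well as number, but a marked slowing over several doublings is hard to explain by size alone. The cultures without zinc separate zinc sensitivity from generally poor growth. The homozygote shows that the dose is high enough to reveal a defect, and three isolates guard against one odd colony.

Yes, use these diploids as planned, with no different construction. If zinc markedly slows the homozygous deletion while heterozygotes match wild type, you can confidently call the sensitivity recessive under the conditions tested and move on to localization.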